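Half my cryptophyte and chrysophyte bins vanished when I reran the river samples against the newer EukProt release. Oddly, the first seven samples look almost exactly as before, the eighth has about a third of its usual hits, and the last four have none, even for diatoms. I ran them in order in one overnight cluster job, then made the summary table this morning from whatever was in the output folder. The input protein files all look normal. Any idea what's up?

Your job almost certainly stopped partway through sample eight, probably at its time limit, and the summary treated missing results as zeros. A database change would not remove diatoms too, or follow the running order.

Check the end of the log and the scheduler record. On Slurm, use sacct -j JOBID --format=JobID,State,Elapsed,Timelimit,MaxRSS. TIMEOUT means you need more time, OUT_OF_MEMORY means more memory or a smaller DIAMOND block size, and write errors suggest a full quota or scratch disk. If it says RUNNING, you simply summarised too early, so let it finish and rebuild the table.

Otherwise, set aside the partial output and rerun samples eight to twelve with the same database and settings. Submit them as an array with one sample per task, allowing about twice the time that your slowest completed sample took. Check that the first seven have last night's timestamps and finished cleanly, in case any are leftovers from the old run.

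Have each task write to a temporary name and rename it only on success, and make the summary script refuse to run unless all twelve files exist. I would expect most of your bins to return, with a few changed names from the new release.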